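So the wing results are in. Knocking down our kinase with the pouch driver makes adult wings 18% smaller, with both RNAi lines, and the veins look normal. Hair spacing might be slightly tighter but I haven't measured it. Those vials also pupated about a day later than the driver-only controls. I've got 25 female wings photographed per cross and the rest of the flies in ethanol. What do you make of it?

It looks like a real growth requirement. Two RNAi lines agreeing makes an off-target effect unlikely, provided they target different regions, and normal veins suggest patterning is largely intact. The next question is whether you have smaller cells or fewer, and your photos can answer that if the hairs are resolved.

Each wing cell makes one hair. In Fiji, count hairs on one surface in a fixed box, about 100 to 150 micrometres square, at the same two or three intervein positions, blind to genotype. Average per fly, then multiply density by wing area to estimate cell number. If your 18% is area, smaller cells alone would raise density by about 22%. That's only about 10% tighter spacing, so your slight impression could account for the whole effect.

Smaller cells would point towards insulin/TOR signalling or Myc, and I'd follow up with phospho-S6 staining in discs. Unchanged density means fewer cells, so stain for cleaved Dcp-1 and phospho-histone H3 to separate death from reduced division. A mixture is common with growth pathways.

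I'd be more cautious about the delay. Slow-growing or damaged discs can postpone pupariation through Dilp8, but crowding or background can easily cost a day too. Driver activity outside the wing could also give you a smaller, slower fly overall. Measure thorax or tibia length in your ethanol flies: normal bodies support a wing-specific effect, while proportionally smaller ones suggest culture conditions or a systemic effect.

For the repeat, use a four-hour egg collection, transfer 40 first instars to each of at least three vials per genotype, and score pupariation twice daily. Include RNAi-only controls and the driver crossed to a neutral RNAi in a matching background. If the delay persists, check a Dilp8-GFP reporter. I'd also set up an en-GAL4 or hh-GAL4 cross now, so the anterior compartment gives you a reference within each wing.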